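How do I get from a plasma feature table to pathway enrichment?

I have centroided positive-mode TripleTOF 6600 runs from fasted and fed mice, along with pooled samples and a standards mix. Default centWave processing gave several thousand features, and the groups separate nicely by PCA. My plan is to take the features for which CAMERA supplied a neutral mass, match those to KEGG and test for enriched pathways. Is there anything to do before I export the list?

Yes, repeat the peak picking with the prefilter disabled, because your export may omit many well-detected metabolites. By default, centWave drops any trace without three scans at intensity 100 or above. In centroided TripleTOF files, that can eliminate most adducts and fragments while leaving most [M+H]+ ions. PCA still works, but CAMERA needs two related ions per compound, so enrichment would partly reflect which metabolites happen to form strong adducts.

First, build a checklist from your standards and known plasma compounds. Record the companions that co-elute in the raw data, across the gradient and intensity range, paying attention to early peaks.

Then rerun with `CentWaveParam(ppm = 15, peakwidth = c(5, 20), snthresh = 6, prefilter = c(0, 0), mzdiff = 0.01, noise = 0)`, adapting the width to your peaks. It will be slower, and the table may double or triple. Try stricter prefilter and `snthresh` values, and adopt the strictest that keep the checklist intact. Changing `snthresh` alone cannot help with traces already thrown away.

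Next, group using `groupFWHM` and compare annotations with and without `groupCorr`. If correlation pulls known pairs apart, lower its cutoff, since true adducts do not always share a peak shape.

Score the outcome by correct neutral masses. For every failure, ask whether the partner was missed, placed in another group or not covered by the rules. Carry unannotated features forward as tentative [M+H]+, or try findMAIN or mzAdan, which accept lone ions but need more verification.

Before mapping, overlay chromatograms for the important assignments. Creatinine has the mass of dehydrated creatine, for instance, and could be mistaken for its fragment. A potassium adduct about 9 mDa too light may be [M+Ca-H]+.

This advice rests on narrow evidence that does not establish false discovery rates, so compare both prefilter settings on your pooled plasma.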